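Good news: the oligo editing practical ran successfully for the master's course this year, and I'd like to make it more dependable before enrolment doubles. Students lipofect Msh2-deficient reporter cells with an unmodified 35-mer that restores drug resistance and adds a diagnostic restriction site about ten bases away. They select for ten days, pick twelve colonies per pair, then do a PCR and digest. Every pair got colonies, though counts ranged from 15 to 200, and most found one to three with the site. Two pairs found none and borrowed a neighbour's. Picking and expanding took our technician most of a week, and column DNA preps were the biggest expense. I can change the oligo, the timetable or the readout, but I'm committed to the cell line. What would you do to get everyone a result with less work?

I'd redesign the oligo, because the diagnostic site is probably being trimmed off in the cells. If it lies 5′ of the correcting base, make the three linkages immediately 3′ of the site change phosphorothioate. These block cuts between the edits, which protecting the 5′ end doesn't, and most colonies may then keep the site. If it lies 3′, move it closer, ideally so that the correction itself creates it, or use silent changes within two or three bases. Moving it works on either side. At your present rate of about one in six, roughly one pair in nine will find nothing by chance.

Replace the columns with crude lysates. Put each colony into 30 to 50 µl of PCR-compatible detergent buffer with proteinase K, incubate at 55°C for an hour, inactivate at 95°C for ten minutes, and use 1 to 2 µl per PCR. Students can pick straight into lysis buffer, which eliminates expansion. Allow two or three more days if the colonies are small.

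Once at least half carry the site, six colonies per pair should do. Have them also lyse the remaining colonies as a pool, so that everyone has a likely positive. If clonal genotypes aren't a teaching aim, the pool alone is the least work.

The variable counts probably reflect seeding and handling, so supply plates seeded from one suspension and aliquot the reagents.

The gain is uncertain at your length and spacing, so pilot the new oligo beside the old one before term, comparing colony counts and the share with the site, and checking that the enzyme cuts in your PCR mix. Freeze positive and parental lysates from that run as digest controls and spares.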